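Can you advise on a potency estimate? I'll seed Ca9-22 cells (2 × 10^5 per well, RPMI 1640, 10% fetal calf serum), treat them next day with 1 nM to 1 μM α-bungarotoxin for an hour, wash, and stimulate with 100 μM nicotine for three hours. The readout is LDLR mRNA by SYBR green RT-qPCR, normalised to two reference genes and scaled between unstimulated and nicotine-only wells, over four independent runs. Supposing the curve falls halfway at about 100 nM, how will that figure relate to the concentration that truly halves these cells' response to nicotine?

Let's first check whether the antagonist runs out. Even 1 nM in roughly 1 mL supplies 1 pmol, against about 0.03 pmol of sites if we generously allow 100,000 per cell. Depletion is negligible.

Next we compare the clocks. With a rough association rate of 10^4 to 10^5 per molar per second, binding at 100 nM has a half-time of about 1 to 12 minutes, comfortably inside our hour. Washing would undo a rapidly reversible block, but α-bungarotoxin generally dissociates over hours or longer. Nicotine activates and desensitises receptors much faster, and cannot compete for sites that remain occupied, so recovery should have only a modest effect.

Could the antagonist lower LDLR mRNA by itself? If nicotine doubles expression, mimicking half-inhibition would require a 25% fall in total transcript. We have little reason to expect that from a selective surface antagonist whose excess is washed away, and an antagonist-only well would show it.

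We can therefore take about 100 nM as a fair estimate of the pretreatment concentration that halves these cells' LDLR response to nicotine. We should report it as a functional IC50 for this one-hour exposure and washout, since it need not equal the binding constant.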